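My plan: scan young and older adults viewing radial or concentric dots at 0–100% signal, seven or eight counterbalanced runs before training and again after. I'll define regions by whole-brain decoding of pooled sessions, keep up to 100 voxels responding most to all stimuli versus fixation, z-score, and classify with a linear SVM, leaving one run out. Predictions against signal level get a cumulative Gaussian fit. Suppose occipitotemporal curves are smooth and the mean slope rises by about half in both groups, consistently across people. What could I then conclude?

Let's walk through what each handling step does to these data besides its intended job. We start with selection, since the regions come from decoding the same scans, which can flatter absolute accuracy. To manufacture a slope increase, though, selection would have to favour the later session substantially. Pooling sessions gives neither a built-in advantage, and choosing voxels by all stimuli versus fixation does not directly select for category differences. Some favouring of the stronger session is possible, but that is an unlikely source of a consistent 50% rise.

Then we have z-scoring and classification. These remove overall scale but leave performance dependent on signal relative to noise, so quieter scans after training could steepen the curve. Roughly, we would need the relevant noise to fall by a third across people in both groups. Familiarity with the scanner is unlikely to do that much, and motion estimates and residual variance let us check. Older adults' different vascular gain matters less because we compare each person with themselves.

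Finally, the Gaussian fit can yield unstable slopes when predictions are flat or erratic, but our smooth curves and consistent individual changes argue against that.

We can conclude that occipitotemporal patterns discriminate radial from concentric forms more sensitively after training in both age groups, with about two-thirds as much stimulus signal needed for the same discrimination. This supports learning-related change that persists into older age. It does not establish identical gains or mechanisms between groups, or separate sharper neuronal tuning from improved attention or repeated exposure.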